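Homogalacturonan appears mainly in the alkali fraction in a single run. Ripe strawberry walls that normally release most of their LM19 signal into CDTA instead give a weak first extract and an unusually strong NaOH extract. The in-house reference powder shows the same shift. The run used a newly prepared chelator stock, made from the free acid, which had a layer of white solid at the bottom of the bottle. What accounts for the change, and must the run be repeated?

The new CDTA stock almost certainly never dissolved fully. The free acid is poorly soluble until neutralised, so the white solid is probably your chelator, leaving a liquid that is too dilute and possibly too acidic to remove calcium effectively. Calcium-bound homogalacturonan therefore stayed in the wall until the NaOH step. Alkali also removes methyl esters, which enhances LM19 binding. The matching shift in the reference powder points to the extraction rather than the fruit.

Yes, repeat the run if you want to compare fractions. Adding the two signals will not rescue it, because the extracts differ in esterification and membrane binding.

- Check the suspect stock's pH. An acidic reading, with solid that clears on adding NaOH, supports the diagnosis.
- Remake it at your usual strength, typically 50 mM. Add NaOH gradually with stirring, expecting roughly three equivalents, until it is completely clear and stable at your protocol's pH, usually 6.5 to 7.5. Then make up to volume.
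- Extract the reference powder first, alongside an old working stock if available. If the shift persists, check the reagent label, extraction time and mixing.

Once the reference behaves normally, start again from fresh portions of strawberry wall, since the alkali treatment cannot be undone.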